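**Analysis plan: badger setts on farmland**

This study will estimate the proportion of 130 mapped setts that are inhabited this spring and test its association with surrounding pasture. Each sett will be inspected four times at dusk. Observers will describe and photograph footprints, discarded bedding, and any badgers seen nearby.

Passing badgers and stale bedding can make vacant setts appear inhabited, so signs will not be pooled. Each observation will be graded. Watched emergence from the sett or bedding newly dragged out between inspections will count as definite, while other sightings, undated bedding, and prints will be ambiguous.

Binary records for each sign and grade will follow Bernoulli(z·p_s + (1−z)·f_s), with latent occupancy z and separate true (p) and false (f) detection probabilities. Definite records will have f = 0, making the remaining rates estimable. Because grading involves judgment, we will also refit under stricter criteria.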